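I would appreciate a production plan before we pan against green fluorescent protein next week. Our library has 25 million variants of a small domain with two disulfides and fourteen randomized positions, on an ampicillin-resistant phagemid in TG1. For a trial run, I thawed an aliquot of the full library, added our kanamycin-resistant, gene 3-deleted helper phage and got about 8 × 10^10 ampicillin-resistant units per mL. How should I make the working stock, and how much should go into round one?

Phage yield depends on the variants that the producer cells carry, so only a titer from the actual library shows whether that library packages well. Heavily randomized, disulfide-bonded domains can yield several logs less than their parent, possibly because released phagemids spread harmful variants through F pili. In that situation, one electroporates the purified pool into F-negative cells that already hold the helper genome.

Your trial used the full library and gave a good yield. Continue with superinfection, since another electroporation could lose clones and offers no demonstrated gain.

1. Thaw enough library cells to represent all 25 million clones many times over. Grow them with ampicillin at 37°C to mid-log phase, when they are readily infected.
2. Add helper at the ratio used in your trial, and allow the same time for infection and recovery.
3. Select with ampicillin and kanamycin overnight. Match the trial's medium, temperature and aeration as closely as you can.
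4. Remove the cells by centrifugation and titer the supernatant on fresh TG1. Plate separately on ampicillin and kanamycin to count phagemid and packaged helper.
5. Work out the input from copies per clone = titer × volume / library size. If the yield holds, 1 mL contains about 3,200 copies of the average clone, which is ample.
6. Buffer and block that milliliter, then apply it to your immobilized target. You do not need to concentrate it.
7. Wash, elute and recover the bound phagemids by infecting TG1. Expand those cells and superinfect them for the next round, titering each new stock.

Keep samples from before and after packaging for sequencing, so that you can confirm the pool remains diverse. Also check display, for example through a tag on the fusion, because a particle count does not tell you whether the domain is present or folded.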